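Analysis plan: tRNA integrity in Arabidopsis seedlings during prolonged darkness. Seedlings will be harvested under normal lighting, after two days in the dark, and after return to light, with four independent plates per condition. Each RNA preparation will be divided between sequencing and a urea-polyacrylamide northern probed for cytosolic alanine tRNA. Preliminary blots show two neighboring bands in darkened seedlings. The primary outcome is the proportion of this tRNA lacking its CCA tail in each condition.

Nearly equal-sized tRNAs need not migrate in order of length: tailless threonine tRNA from starved Trypanosoma brucei runs above its intact counterpart on 8% polyacrylamide/7 M urea. The direction for our plant tRNA is unknown, so position will not determine the labels. We will deacylate samples and perform splinted adapter ligation requiring a complete CCA end. The band that shifts will be scored as intact. The other will be scored as trimmed only if it tracks tailless reads across conditions and binds no precursor probes. We will then calculate trimmed / (trimmed + intact).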